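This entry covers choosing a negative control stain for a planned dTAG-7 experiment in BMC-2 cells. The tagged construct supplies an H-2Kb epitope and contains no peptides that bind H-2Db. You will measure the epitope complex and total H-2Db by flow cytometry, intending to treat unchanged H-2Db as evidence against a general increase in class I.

1. Keep H-2Db as the control. Degrading an antigen can raise the total of the allotype presenting it, as with H-2Kb here, but H-2Db binds nothing from this construct and should stay flat.
2. Compare its staining in degrader and vehicle wells harvested together, so timing cannot explain a difference.
3. Include treated parental cells, which separate drug effects from construct-dependent ones.
4. If H-2Db rises in both lines, investigate the drug. If it rises only in expressing cells, investigate consequences of target loss. If it stays level, pass the control.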